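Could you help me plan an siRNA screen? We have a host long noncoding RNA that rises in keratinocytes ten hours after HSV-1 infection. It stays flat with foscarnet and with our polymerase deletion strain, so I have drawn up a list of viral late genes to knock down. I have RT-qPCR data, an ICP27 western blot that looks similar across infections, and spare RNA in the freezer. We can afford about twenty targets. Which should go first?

Find out whether an existing ICP4 mutant induces your RNA before ordering anything. Your list assumes that replication or late expression is needed, yet both treatments also sharply reduce viral RNA overall. One similar protein band cannot exclude that explanation. The ICP4 mutant makes plentiful immediate-early RNA without replicating.

First, compare it with mock, wild type and your two blocks at ten hours. Verify the absence of replication by genome qPCR, and back up the host RT-qPCR with another assay.

Second, sequence every condition, foscarnet included. Confirm stable rRNA and spike equal masses of total RNA before ribosomal depletion. Compare viral reads per million spike-in reads, because uneven host shutoff distorts library-size scaling.

Third, choose targets. If the mutant induces, set aside the late-gene list. Take transcripts that are higher in all inducing infections than in the polymerase deletion, and test available deletion strains against their parents. If it doesn't induce despite reaching the viral RNA level of an inducing infection, your screen is better justified. If it falls short of that level, the premise remains unsettled.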